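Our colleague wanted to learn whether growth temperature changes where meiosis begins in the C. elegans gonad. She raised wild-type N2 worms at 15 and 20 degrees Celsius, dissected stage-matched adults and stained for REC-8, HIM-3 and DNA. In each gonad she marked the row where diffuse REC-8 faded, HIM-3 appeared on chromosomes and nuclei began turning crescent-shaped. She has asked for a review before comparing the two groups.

Her scoring is sound, and she can go on to the comparison. The time to distrust HIM-3 is when it is absent from cells that otherwise look meiotic, particularly in animals missing RNA regulators. Such losses can abolish a marker's signal without preventing entry. The known instance is gld-1 gls-1, in which HIM-3 cannot be detected and entry must be read from phospho-SUN-1, declining nucleoplasmic REC-8 and crescent-shaped nuclei.

These animals are N2, with their regulators intact, and HIM-3 appears where the other two features say it should. There is no missing signal to explain, so a phospho-SUN-1 stain would add work without settling any open question.

She should count rows from the distal tip by the same rule in both groups, ideally with the temperature labels hidden, and treat each animal as one observation. Residual REC-8 on meiotic chromosomes is expected and should not move her marks. Her report should give the distribution of positions at each temperature and name the three stains, with conclusions confined to where meiosis begins.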